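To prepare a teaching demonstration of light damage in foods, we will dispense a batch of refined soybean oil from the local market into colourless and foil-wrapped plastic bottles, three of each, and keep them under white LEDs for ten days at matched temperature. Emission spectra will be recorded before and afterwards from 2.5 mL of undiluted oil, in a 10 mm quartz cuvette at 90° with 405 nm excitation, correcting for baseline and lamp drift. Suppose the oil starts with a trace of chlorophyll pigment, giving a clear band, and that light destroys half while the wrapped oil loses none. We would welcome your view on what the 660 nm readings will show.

Let's start with what reaches the detector. Chlorophyll pigments, mostly pheophytins in refined oil, absorb strongly near 405 nm and emit at about 660 to 675 nm. At trace levels they absorb little of the beam and reabsorb little of their own emission, so we expect the band to be proportional to the pigment remaining.

We are using undiluted oil at right angles, though, so the beam crosses about 5 mm of oil before reaching the region we observe. If light also bleaches yellow compounds, more excitation gets through afterwards and partly hides the loss. How much bleaching would that take? To cancel a halving, absorbance at 405 nm would have to fall by about 0.6 across the full centimetre. Refined soybean oil is pale and has already lost most of its carotenoids, so it has little colour to lose. A fall of 0.1, as a rough allowance, would only move our reading from 50% to about 56%.

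Could oxidation products fill in the band? They fluoresce mainly in the blue and green, leaving at most a weak, smooth tail in the red. With a clear starting peak and baseline correction, that should contribute little.

We might also wonder whether this market batch has unusual chlorophyll content. That would affect the starting height and how well another brand works, but all six bottles share one oil and each is compared with its own starting value. It does not alter our comparison.

So we should see the baseline-corrected 660 nm signal fall to roughly half in the colourless bottles and stay essentially unchanged in the wrapped ones. The band should shrink in about the same position, giving a fair demonstration of light destroying pigment in this oil.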